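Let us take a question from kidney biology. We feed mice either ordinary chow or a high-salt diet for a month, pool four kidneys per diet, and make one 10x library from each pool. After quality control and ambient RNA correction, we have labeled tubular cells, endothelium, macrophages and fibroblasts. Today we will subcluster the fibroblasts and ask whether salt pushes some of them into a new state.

Each pool went through its own dissociation, capture and amplification, so every quirk of that preparation now carries a diet label. In mouse data, one such quirk is a rise in Cmss1 and Cdk8 throughout a library. They look like ordinary protein-coding genes, escape the mitochondrial, ribosomal, sex and dissociation lists, and can survive ambient correction. They can then help create a false salt cluster.

How would you catch genes like these? Look beyond the fibroblasts. Before subsetting, compare the libraries within each major cell type, and flag genes moving the same way in all of them, starting at twofold. A few unrelated genes shifting everywhere suggest an artifact. A coherent osmotic response may be real, so keep it.

Remove the suspects from the variable features before scaling and PCA, along with Cmss1, Cdk8, Gm42418, Malat1 and your usual list. Keep their counts. These names come from observation and will not matter in every dataset, so cluster both ways and see which states retain coherent markers. Firmly attributing a state to salt still requires replicate libraries.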